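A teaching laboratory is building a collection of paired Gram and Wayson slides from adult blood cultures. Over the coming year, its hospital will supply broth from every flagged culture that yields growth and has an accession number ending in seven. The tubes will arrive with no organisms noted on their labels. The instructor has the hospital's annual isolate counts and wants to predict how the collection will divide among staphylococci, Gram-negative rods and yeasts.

Let group i have prevalence p(i) and probability s(i) of entering the collection. Among N isolates, it contributes about Np(i)s(i), so its share is p(i)s(i)/Σp(j)s(j).

If entry required two negative smears, s(i) would be the group's double-miss rate. That is much higher for yeasts than for staphylococci, and could reverse their ranking.

Here entry depends on an accession digit, making s(i) one tenth for every group. It cancels, leaving p(i). The instructor should therefore use the annual proportions directly, multiplying them by the expected collection size and allowing for sampling variation.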